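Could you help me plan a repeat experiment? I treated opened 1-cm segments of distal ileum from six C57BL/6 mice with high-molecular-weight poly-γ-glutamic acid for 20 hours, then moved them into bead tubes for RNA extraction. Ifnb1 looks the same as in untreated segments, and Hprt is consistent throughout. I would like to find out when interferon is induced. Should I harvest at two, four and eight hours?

Keep the 20-hour harvest for now, and extract what is floating in the wells. By then, villi have broken away, and they can show Ifnb1 induction when the remaining wall shows none. Consistent Hprt cannot exclude this, because the wall supplies that transcript too.

When cutting, sort segments into those with and without a Peyer's patch, and give each mouse a treated and untreated pair of each kind. Villi from patch-bearing segments may give the largest signal, although the evidence is limited.

At harvest, work on ice. Rinse each segment and its well with cold PBS, and pool those rinses with the medium using a wide-bore tip. Start with a five-minute spin at 500 × g and 4 °C, checking a spare well's pellet for villi. Immediately lyse each pellet as its own sample, and bead-beat the segment separately.

Normalize to Hprt and calculate 2^−(treated ΔCq − untreated ΔCq) per mouse, fraction and segment type. If everything stays flat, run your earlier harvests and verify that the polymer is active.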